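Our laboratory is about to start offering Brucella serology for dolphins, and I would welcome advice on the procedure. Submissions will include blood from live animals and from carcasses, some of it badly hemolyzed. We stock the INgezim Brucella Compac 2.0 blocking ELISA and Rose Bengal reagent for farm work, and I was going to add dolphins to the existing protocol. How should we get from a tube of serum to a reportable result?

Give dolphins their own working dilution, starting at 1:20 with the usual 40% cut-off. For a 100 µL well, that is 5 µL of serum in 95 µL of diluent.

Although the conjugate works regardless of species, the farm dilutions do not carry over. Any interference with the kit's antibody looks like a positive response, and concentrated dolphin serum appears to cause such interference. Expect false reactions in something like one unexposed animal in four at 1:5, and in a smaller share at 1:10. At 1:20 these should largely disappear while infected animals remain detectable, whereas 1:40 starts to sacrifice true positives.

Set up the service in this order.

1. Collect positive reference sera from dolphins with culture-proven infection.
2. Collect several dozen negatives from managed dolphins that have never mixed with wild ones, have no history suggesting brucellosis and have tested negative before. Strandlings of unknown status cannot tell you the specificity.
3. Test every reference serum in paired wells at 1:5, 1:10, 1:20 and 1:40.
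4. Convert optical densities (OD) to percent inhibition with 100 × (1 − sample OD / negative control OD), and graph both groups by dilution.
5. Discard dilutions at which any negative reacts. From the remainder, adopt whichever finds the most proven infections.
6. Challenge that choice with separate reference sera where available, and state confidence intervals for sensitivity and specificity.
7. Report positive submissions as evidence of exposure, and recommend culture and PCR. From carcasses, request cerebrum and cerebrospinal fluid first.

Never let a negative Rose Bengal result overrule the ELISA. It can miss infected dolphins and is unusable on heavily hemolyzed samples.

Tell clients that 1:20 remains provisional, because the evidence on sensitivity is thin. Early or faint responses may go undetected, and degraded samples may not behave like your captive references. Titrate afresh if you change kit or species.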